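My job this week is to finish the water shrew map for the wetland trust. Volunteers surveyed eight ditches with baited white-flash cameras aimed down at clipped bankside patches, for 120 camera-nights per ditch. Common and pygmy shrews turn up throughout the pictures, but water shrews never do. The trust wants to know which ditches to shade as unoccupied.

Shading all eight would treat other shrews' visits as proof that water shrews would visit too. Busy cameras can overlook residents: for Julia Creek dunnarts, this arrangement can be about ten times less effective per night than box trapping. Reports differ between labs, so I need a check on occupied ditches.

Using identical stations there, I will calculate p as independent water shrew visits per working camera-night. Each blank ditch gets its chance of detection, 1 − (1 − p)^120. Where that is low, I will mark it "unresolved" and recommend another method.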